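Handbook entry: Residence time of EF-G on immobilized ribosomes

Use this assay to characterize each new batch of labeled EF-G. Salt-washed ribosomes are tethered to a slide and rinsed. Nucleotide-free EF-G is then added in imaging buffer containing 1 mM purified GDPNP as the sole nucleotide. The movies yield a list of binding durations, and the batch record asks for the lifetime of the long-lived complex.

The usual single-condition fit can mislead when GDPNP competes with GTP, because bound EF-G apparently escapes by exchanging analog for GTP, making its lifetime depend on their ratio. This buffer contains no GTP, so proceed normally.

1. Record at the stated concentration, since there is no ratio to titrate.
2. Fit the dwells, censoring truncated events, because dropping them shortens the estimate.
3. Subtract the bleaching rate from the slow rate, because dye loss mimics departure.
4. Report the reciprocal as the lifetime in GDPNP alone, since mixtures may behave differently.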